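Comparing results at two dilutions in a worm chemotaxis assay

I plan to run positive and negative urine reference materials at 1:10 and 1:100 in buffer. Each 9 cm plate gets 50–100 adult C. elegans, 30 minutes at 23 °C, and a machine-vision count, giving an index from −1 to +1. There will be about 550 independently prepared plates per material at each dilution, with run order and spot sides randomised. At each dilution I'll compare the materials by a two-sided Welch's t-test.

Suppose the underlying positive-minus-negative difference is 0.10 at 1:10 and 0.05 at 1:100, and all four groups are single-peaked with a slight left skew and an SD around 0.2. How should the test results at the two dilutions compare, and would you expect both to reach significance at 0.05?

If I imagine this ending in a misleading result despite proper randomisation, I first suspect the step that turns plate indices into a p-value. The index is bounded and left-skewed, and randomising cannot make it normal. But Welch's test needs the difference between means to be approximately normal, and averaging 550 plates cuts the skewness by a factor of about 23. With equal group sizes and similar shapes, most of what remains cancels on subtraction. It would take extreme outliers or far smaller groups to distort the test, so I can dismiss slight skew.

I also wonder about hidden dependence, since plates sharing a worm batch or a day might carry less information than their number suggests. To cause a false difference, those shared conditions would have to line up with one material. Independent preparation and randomised run order make that unlikely, while randomised sides deal with a directional bias in the apparatus. Counting noise from having only 50–100 worms is already included in the SD of 0.2.

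That leaves ordinary sampling luck. The standard error of each difference is 0.2 × √(2/550), or about 0.012, so an observed difference needs to exceed about 0.024 to reach significance. A true difference of 0.10 is about 8.3 standard errors from zero, and 0.05 is about 4.1.

I would therefore expect both dilutions to reach significance, with much stronger evidence at 1:10. There, t should be near 8.3, with p of roughly 10⁻¹⁵ or below and power of essentially 100%. At 1:100, t should be near 4.1, with p of roughly 4 × 10⁻⁵ and power of about 98–99%. The actual p-values could move by orders of magnitude, and the weaker comparison would miss about once in 70 experiments, but Welch's test is suitable as planned.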